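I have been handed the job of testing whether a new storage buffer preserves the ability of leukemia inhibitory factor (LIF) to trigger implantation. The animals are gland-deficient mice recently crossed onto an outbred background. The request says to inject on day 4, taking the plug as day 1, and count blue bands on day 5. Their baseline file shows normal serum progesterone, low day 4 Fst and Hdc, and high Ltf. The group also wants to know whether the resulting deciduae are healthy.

A blank uterus on that schedule could make me reject a perfectly good buffer. These transcripts suggest that the tissue responds weakly to progesterone, whatever the serum level. If it simply primes slowly, even fresh LIF could arrive too soon on day 4.

My first task, then, is to find the receptive day, which costs no protein. I will compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. I am looking for the progesterone targets to climb and Ltf to settle. The evidence for a one-day lag is limited to one line, and our background may differ. With no recovery, or no progesterone receptor, I would need different test animals.

Suppose day 5 matches best. I will inject 50 µg intraperitoneally at 09:00 that day, using fresh LIF in one group and stored LIF in another. Dye and collection follow on day 6. I need buffer-only mutants collected with them, or I could credit the protein for spontaneous attachment. COX2 around the embryos will confirm the sites. If supplies stretch, a day 4 fresh LIF group will show whether timing made the difference.

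Decidual health needs its own comparison. Rescued mutants would attach a day late, so their day 7 tissue belongs beside day 6 control tissue. I will measure Bmp2 and Wnt4 and look for vessels entering the primary decidual zone, which should have none. A full set of bands could hide defects here.

If I find them, induced diapause will test whether more priming is enough. I would ovariectomize mutants and controls on the morning of day 4, then give 2 mg progesterone subcutaneously every day from day 5 until collection. On day 9 they would receive 25 ng estradiol subcutaneously and 50 µg LIF. I would check attachment on day 10 and deciduae on days 11 and 13, making no claim about reaching term.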